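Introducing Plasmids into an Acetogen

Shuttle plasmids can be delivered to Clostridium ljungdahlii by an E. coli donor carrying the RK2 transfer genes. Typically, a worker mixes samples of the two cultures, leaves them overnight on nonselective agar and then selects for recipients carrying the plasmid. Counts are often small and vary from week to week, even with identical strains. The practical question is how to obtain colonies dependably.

Control the water on the mating plate. Fresh, moist agar suits growth but lowers transfer, probably because liquid keeps the partners apart. Age plates for two weeks, or dry them unsealed at 37 °C for one to two days, and make them anaerobic. Because transfer is rare, concentrate about 40 mL of each culture into a combined 100 µL. Spread this and let it dry completely during 12–20 hours of anaerobic incubation at 37 °C, unbagged. The evidence is narrow, so measure the benefit by dividing one mixture between fresh and dried plates.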